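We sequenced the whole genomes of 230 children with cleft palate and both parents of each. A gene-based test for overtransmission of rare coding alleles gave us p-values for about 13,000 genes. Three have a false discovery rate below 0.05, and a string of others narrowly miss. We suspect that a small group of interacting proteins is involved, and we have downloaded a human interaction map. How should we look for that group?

Mapping only your three hits would miss causal genes that rank highly without reaching significance. Use HotNet2, which filters a shortlist for connected genes. Select network genes with Benjamini–Hochberg q < 0.5. If fewer than 20 qualify, as is likely, take the network's top 20 regardless of significance. Assign them −log p as input heat, and everything else zero. Avoid stretching to 50 or 100, which can make most reported genes false, or cutting at a local FDR inflection, which is unstable. Twenty is only a working floor, so inspect each reported gene's transmission counts.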